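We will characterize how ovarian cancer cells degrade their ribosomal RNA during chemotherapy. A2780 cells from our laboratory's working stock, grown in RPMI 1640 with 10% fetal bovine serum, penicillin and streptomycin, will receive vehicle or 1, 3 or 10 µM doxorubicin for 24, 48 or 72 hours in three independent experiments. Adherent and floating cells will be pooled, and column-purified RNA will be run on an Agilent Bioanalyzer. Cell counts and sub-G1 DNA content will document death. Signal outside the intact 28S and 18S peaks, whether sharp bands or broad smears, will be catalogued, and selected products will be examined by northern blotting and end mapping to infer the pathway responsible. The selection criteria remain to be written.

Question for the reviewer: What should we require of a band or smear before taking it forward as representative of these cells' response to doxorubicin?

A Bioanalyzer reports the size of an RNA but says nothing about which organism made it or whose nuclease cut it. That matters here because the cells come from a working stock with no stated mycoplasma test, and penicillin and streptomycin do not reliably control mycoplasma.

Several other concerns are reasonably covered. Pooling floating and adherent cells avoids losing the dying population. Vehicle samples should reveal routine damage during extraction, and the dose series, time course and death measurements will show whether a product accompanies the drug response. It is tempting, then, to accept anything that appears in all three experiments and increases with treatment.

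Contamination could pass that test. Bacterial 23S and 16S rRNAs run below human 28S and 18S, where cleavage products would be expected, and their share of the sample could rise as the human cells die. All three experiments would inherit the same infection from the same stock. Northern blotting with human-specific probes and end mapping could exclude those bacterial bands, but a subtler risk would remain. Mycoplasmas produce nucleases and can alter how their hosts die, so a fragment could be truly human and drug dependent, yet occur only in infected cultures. A sharp band would be especially tempting, because it looks like specific cleavage and gives an end that is easy to map. Yet its sharpness cannot tell us whether uninfected cells would make that cut, so we would risk assigning them a pathway that depends on contamination.

Should a smear count for less? Cleavage at many sites inside dying cells would give just that pattern. If it grows with drug exposure while vehicle RNA extracted alongside stays intact, routine handling damage is a poor explanation, and discarding it could mean discarding the real response.

I cannot say that this stock is infected, but the present design would not exclude it. I would test the cultures actually used for mycoplasma by PCR, and repeat with clean A2780 cells if they are positive. Then take forward any band or smear that is reproducibly increased over matched vehicle in clean cells, using the planned northern blots to confirm its human rRNA origin before inferring a pathway.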